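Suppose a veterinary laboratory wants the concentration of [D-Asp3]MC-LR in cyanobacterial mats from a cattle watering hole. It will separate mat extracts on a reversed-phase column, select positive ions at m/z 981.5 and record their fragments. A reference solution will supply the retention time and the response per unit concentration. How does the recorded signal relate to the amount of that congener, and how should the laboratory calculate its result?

The usual calculation divides the 135.08 area by the standard's response factor, which wrongly assumes that only one compound can contribute. In general, area = analyte concentration × its response factor + the equivalent term for each coeluting isomer.

Removing a methyl from residue 3 gives the analyte. Removing one from the Adda backbone gives dmAdda variants. Both have precursor 981.5 and retain the terminus yielding 135.08, so their terms add.

A fragment spanning only one of those sites must differ by 14 Da. Thus the analyte gives 539.3, 375.2 and 599.4, while the variants give 553.3, 361.2 and 585.3. Run extract beside standard. If the second trio rises together under the peak beyond the standard's levels, the extra term is real. Overlap is known in engineered E. coli extract on polar-embedded C18, so mats need checking on whichever column is used.

It follows that 539.3 is worth trying as quantifier, although it is weak at low levels and its quantitative performance is unproven. [Dha7]MC-LR also gives it, so confirm separation with a standard. Whenever the variant trio appears, report summed isomers until a selective transition is validated.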